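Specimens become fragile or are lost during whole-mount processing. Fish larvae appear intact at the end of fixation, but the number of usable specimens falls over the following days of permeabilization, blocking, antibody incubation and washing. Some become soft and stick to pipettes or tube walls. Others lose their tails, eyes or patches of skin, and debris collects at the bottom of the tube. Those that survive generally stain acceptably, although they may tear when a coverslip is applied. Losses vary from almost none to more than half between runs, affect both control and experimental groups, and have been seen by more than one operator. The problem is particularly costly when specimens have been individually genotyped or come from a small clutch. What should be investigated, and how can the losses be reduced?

The likeliest cause is too much permeabilization for the strength of fixation, with handling finishing off weakened larvae. Investigate in this order:

1. Overdigestion. Proteinase K and trypsin vary with lot, temperature and timing. Omit the enzyme or halve the exposure, use single-use aliquots, and postfix for 20 minutes in 4% formaldehyde. Acetone for 7 to 10 minutes at -20°C is often sufficient instead.
2. Underfixation. Use fresh or freshly thawed 4% formaldehyde overnight at 4°C, with at most 20 larvae per millilitre. Trichloroacetic acid (TCA) does not cross-link, so TCA-fixed larvae also benefit from postfixation, if the epitope tolerates it. Avoid collagenase after TCA, as even brief digestion can make zebrafish larvae fall apart on gentle swirling.
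3. Handling. Keep larvae in mesh baskets or one round-bottomed tube, rock gently, and never drain them completely. Use wide-bore glass pipettes and 0.1% Tween 20 to limit sticking.
4. Microbial growth. Suspect this if solutions turn cloudy. Filter the block, incubate at 4°C and add 0.02% sodium azide, except with peroxidase reagents.

To distinguish these, split one spare clutch between current and fresh fixative, each with and without enzyme (or your harshest step). Count intact larvae at every change and compare final staining. Damage in every group points to handling or contamination.

Until this is solved, process genotyped larvae in individual wells. For mounting, step them through 25%, 50% and 75% glycerol and support the coverslip on spacers.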